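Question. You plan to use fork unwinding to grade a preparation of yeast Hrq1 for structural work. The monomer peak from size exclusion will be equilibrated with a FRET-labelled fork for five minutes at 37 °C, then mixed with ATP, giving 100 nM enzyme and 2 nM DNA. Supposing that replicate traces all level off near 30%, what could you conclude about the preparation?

Model answer. The protein is being judged after just one kind of pretreatment. Whenever an enzyme is held with one of its substrates before the start, the output may reflect that history as well as its quality. Replicates share the history, so their agreement cannot expose it.

Here Hrq1 is held with DNA, which is known to understate its activity about twofold, even as a purified monomer. The reason is unsettled. Calling the preparation mostly inactive could therefore condemn good protein, and with enzyme in fiftyfold excess, the fraction of DNA unwound is no count of active molecules anyway.

You could conclude only that this procedure yields 30%. Before grading, compare it with the reverse order: incubate enzyme with ATP and magnesium for five minutes, then start with DNA. Match the final concentrations, using 2 mM ATP and 10 mM magnesium. Sound Hrq1 can reach roughly 70% on the same fork this way.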